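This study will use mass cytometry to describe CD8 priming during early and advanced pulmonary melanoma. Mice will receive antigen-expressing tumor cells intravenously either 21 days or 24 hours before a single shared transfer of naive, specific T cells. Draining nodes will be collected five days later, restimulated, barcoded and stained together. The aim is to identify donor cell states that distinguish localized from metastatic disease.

The localized cohort receives T cells just 24 hours after tumor injection, when dying cells probably enhance priming. It will therefore serve only as a positive control, since contrasting it with advanced disease would confound metastasis with time since injection.

Localized disease will instead be represented by added cohorts seeded seven days before transfer, including one with a stable, noninvasive line. Unchallenged recipients will define baselines. Node status on transfer and collection days will be assigned by calibrated tumor-transcript qPCR and confirmed by outgrowth.

Recognition will be scored as CD69 on unstimulated donor cells from companion mice at 24 hours. Function will be scored as IFNγ at five days, after five hours with peptide. Division and alternative cytokines will also be assessed.

We expect established nodules to preserve recognition while producing few effectors. That pattern in tumor-negative nodes of the stable cohort will be reported as incomplete differentiation requiring neither invasion nor progression. Because the literature is inconsistent, we will verify it before labeling any cluster as metastasis-associated.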